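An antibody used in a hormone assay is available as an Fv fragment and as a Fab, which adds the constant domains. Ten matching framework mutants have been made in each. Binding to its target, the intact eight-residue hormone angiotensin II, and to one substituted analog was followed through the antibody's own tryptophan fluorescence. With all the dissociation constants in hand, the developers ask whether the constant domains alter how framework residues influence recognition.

Each constant reflects a whole complex's binding energy, G = RT ln Kd. Independent mutations add, so Gp + Gl = Gw + Gpl for antibody mutant, ligand mutant, wild type, and double mutant. The imbalance is the coupling, RT ln[(Kp × Kl)/(Kw × Kpl)], which is negative for excess weakening.

With a truncated, labeled ligand, this quantity can depend on missing flanks or dye, requiring a longer peptide for comparison. This hormone is complete and untagged. Simply subtract Fv from Fab couplings, propagate replicate errors, and attribute clear differences to the constant domains.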